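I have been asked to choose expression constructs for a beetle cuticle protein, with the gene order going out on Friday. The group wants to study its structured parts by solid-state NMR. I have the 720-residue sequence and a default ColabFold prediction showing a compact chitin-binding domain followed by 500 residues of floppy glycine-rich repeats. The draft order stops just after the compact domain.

First I need to count aligned, non-gap sequences at each residue, because that tells me whether the proposed cut has any support. MMseqs2 can cover a globular domain and miss the repeats beside it. The apparent end of the structure might simply be the end of the alignment, and we would discard something worth measuring.

If depth drops there, I'll run Jackhmmer on the whole unmasked sequence against UniRef90, small BFD and MGnify. I'll merge the hits at 20% minimum identity and 50% minimum coverage, easing coverage if the binding domain loses its relatives. Once I've confirmed deeper repeats, I'll generate five models with eight ensemble passes, relax them in Amber, and rerun independently.

Should the same fold keep appearing, I'll add a construct containing that entire region, even if pLDDT is only around 50. The approach has a thin track record and the fold could be invented, but our chemical shifts can test it. Both predictions go to the group before anyone orders a truncation.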